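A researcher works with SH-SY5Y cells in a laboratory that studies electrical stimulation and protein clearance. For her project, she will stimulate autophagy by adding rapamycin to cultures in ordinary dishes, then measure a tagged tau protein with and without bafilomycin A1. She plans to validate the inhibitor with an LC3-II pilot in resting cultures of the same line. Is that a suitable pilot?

LC3-II is generated when autophagosomes form and is consumed when lysosomes degrade them. Bafilomycin interrupts that degradation, so an effective dose makes the band stronger.

A resting pilot can be misleading when the main experiment passes current through the culture, because electrical stimulation can pull LC3-II in bafilomycin-treated SH-SY5Y cells down to about vehicle level. This researcher's stimulus is rapamycin, and her cells will receive no current. The standard pilot is therefore appropriate.

She should treat matched dishes of her tagged line with vehicle or bafilomycin for the intended exposure time, harvest them together, and blot LC3-II with a loading control. She then chooses a dose that gives a clear rise without damaging the cells. If no rise appears, she corrects the drug treatment or assay.

The main experiment compares tau with and without rapamycin, each in the presence and absence of bafilomycin. Prevention of a rapamycin-induced loss indicates lysosomal involvement. She has no need for electrodes or an electrical sham, and should proceed with the pilot as planned.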